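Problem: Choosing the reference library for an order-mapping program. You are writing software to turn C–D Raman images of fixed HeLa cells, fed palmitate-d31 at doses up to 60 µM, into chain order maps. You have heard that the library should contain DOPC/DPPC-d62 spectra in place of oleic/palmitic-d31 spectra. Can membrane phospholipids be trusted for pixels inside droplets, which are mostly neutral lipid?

Make DOPC/DPPC-d62 the default library. In fixed HeLa cells, ratios of 0–8 reproduce nearly the full spread of band shapes, droplets included, and palmitate-loaded droplets look like almost undiluted DPPC-d62. A free acid library has no match for those droplets at any ratio, although the optimizer will still return an answer.

Verify the library first. Overlay droplets from the most saturated and most unsaturated treatments on dried spots at ratios 0, 1, 2, 4 and 8, confirming that positions within each spot agree. Then acquire steps of 0.5, averaging about ten positions each. Normalize across 2000–2300 cm⁻¹, interpolate, and fit:

pixel = a × reference(r) + b × background + c + d × wavenumber.

Label r "order index." The most ordered droplets peak slightly below pure DPPC-d62, and adding cholesterol or triglyceride to the standards might or might not reach them. Live or warmed samples could behave differently, so prompt their users for a new overlay.

Ship the phospholipid library, with a separate map color for out-of-range pixels.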